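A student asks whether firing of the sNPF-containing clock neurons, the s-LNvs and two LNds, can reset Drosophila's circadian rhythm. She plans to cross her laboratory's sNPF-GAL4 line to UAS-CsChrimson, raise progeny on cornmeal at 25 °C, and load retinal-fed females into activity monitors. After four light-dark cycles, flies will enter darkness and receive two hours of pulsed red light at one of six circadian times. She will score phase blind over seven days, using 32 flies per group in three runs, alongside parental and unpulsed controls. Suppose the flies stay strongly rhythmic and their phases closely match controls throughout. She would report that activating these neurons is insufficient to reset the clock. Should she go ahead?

An unchanged phase is informative only if the intended neurons actually fired. That requires the driver to produce CsChrimson in those cells, the channel to hold retinal, and enough light to reach it.

Red light penetrates the cuticle reasonably well and has little effect on cryptochrome, while the parental controls cover visual responses. Six circadian times make it unlikely that every pulse falls in an insensitive period, and seven days should reveal a lasting shift. Retinal feeding supplies the cofactor, although its adequacy after at least four days in monitors is untested. White light could activate the channel during entrainment, but strong rhythms and normal phases argue against serious disruption.

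The weaker link is between the driver's name and its expression. A GAL4 line captures only the regulatory information provided by its fragment or insertion site, so neurons containing sNPF need not express sNPF-GAL4. The peptide is widespread, including in the mushroom bodies, and a line could label thousands of cells while missing the few s-LNvs and LNds. Even an obvious behavioural response to red light could come from those other cells. Nothing stated shows that this line reaches the clock neurons, and if it misses them, the flies would stay rhythmic and match every control, exactly as supposed. Broad expression would chiefly complicate a positive result, whereas missing expression could wholly explain this negative one.

She should make two checks before committing to the behavioural runs. First, she should confirm CsChrimson expression in the s-LNvs and both LNds in females from this cross, using PDF and PERIOD staining to identify them. Second, she should confirm by calcium imaging that those cells respond to comparable light delivered through the cuticle, after the same feeding and housing. The line may well pass, but without that evidence there is a substantial risk of reporting failed stimulation as an inability to reset the clock.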